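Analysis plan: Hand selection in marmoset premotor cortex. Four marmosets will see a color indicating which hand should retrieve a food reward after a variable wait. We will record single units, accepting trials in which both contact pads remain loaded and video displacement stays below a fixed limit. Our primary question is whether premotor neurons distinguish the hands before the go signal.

Interpretation will depend first on whether motion alone predicts the instruction. In macaques, motion within accepted trials can identify the hand about three times in four. Only one individual is known to show this, and its relevance to marmosets has yet to be established.

1. We will store continuous traces of both hands, expressed relative to a baseline taken before color onset.
2. Within each marmoset, a cross-validated linear classifier will predict the instructed hand from accepted trials, across both cue and wait.
3. We will repeat the entire procedure with shuffled labels. Reliably better performance with real labels will flag that animal as possibly confounded.
4. We will plot neural hand tuning over time for each animal and ask whether tuning in flagged animals also occurs in unflagged ones.
5. In flagged animals, we will pair left and right trials with similar motion and recompute tuning. We will also recompute it in random subsets of equal size, so that reduced trial numbers are not mistaken for an effect of matching.
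6. For a shared population description, we will apply demixed principal component analysis to pooled and individual data. We will reconstruct activity only from pooled components correlating at least 0.6 with a component in every animal. This partly enforces agreement and cannot identify the origin of discarded activity.

Why could an accepted trial reveal the hand at all? Pads register contact and the video limit caps displacement, so neither excludes a small, consistent adjustment of the instructed hand. Such adjustments could in turn produce transient tuning, though so could a true selection signal peculiar to one animal or hemisphere.

We will interpret tuning conventionally in unflagged animals. In flagged animals, tuning that disappears under matching alone will be reported as movement-linked, and tuning that remains will be retained as a candidate cue or selection signal.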